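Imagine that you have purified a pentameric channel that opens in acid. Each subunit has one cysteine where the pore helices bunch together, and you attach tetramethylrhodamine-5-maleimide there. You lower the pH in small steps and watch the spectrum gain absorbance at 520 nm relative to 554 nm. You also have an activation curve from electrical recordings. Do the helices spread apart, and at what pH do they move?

Measure the anisotropy of heavily labeled channels alongside sparsely labeled ones. That comparison gives you the direction. Identical rhodamines exchange excitation energy, with a Förster radius of about 44 Å, and this homo-FRET scrambles polarization. Pull them apart and polarization recovers.

Why not use your growing band? It reports dyes stacked face to face, and this dye has almost no linker. Think of dinner plates jammed at odd angles in a box, which can only nest once you give them room. An opening gate may likewise produce more stacks. That picture is unproven and rests on little evidence. Long linkers, floppy sites or very wide openings may behave conventionally, so test known states and use the band simply to recognize them.

At the bench, start with labeling. For n subunits and labeling fraction p, the share with k dyes is C(n,k)p^k(1−p)^(n−k). At p = 0.05, about nine in ten labeled pentamers have a lone dye. At 0.5, most have several.

Titrate both preparations, collecting A520/A554, mean emission wavelength and the four polarized intensities. Your anisotropy is (IVV − G·IVH)/(IVV + 2G·IVH), where G is IHV/IHH. The sparse sample should hardly respond. If it does respond, acid may be affecting the dye directly. Separation appears as the heavy sample climbing toward the sparse one.

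Before believing that climb, verify that the mean lifetime holds steady across pH and labeling. A quenched dye has less time to depolarize, which also lifts anisotropy.

Next, fit the anisotropy decays with two exponentials, making both preparations share the slow tumbling time at each pH. Look at time zero, where transfer too fast for your instrument shows up as missing anisotropy.

Finally, give each readout its own sigmoid and compare the midpoints with your recordings. They can differ, and anisotropy is the one to favor. Just don't quote ångströms unless you have modeled the dimers and the labeling mixture.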